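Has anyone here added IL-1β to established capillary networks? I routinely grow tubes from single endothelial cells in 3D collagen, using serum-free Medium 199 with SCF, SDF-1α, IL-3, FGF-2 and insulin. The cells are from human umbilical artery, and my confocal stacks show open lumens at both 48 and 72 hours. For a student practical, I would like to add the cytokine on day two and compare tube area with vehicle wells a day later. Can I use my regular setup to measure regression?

Use your regular setup, with IL-1β as the only difference between treated and control wells.

You may come across recipes that also contain forskolin, IBMX, SB239063 and tubacin from the time of seeding. They address a difficulty with human dermal lymphatic cells, which make few lumens on your five factors and whose cords seem to dismantle even without a challenge. Arterial cells are blood endothelium, and yours already remain hollow throughout the period you want to study. You have no such difficulty to correct. Those drugs can also shield blood endothelial tubes from IL-1β, so they could hide the response your students are meant to measure.

Here is how I would run the practical.

1. Cast all gels from one cell suspension, keeping your established cell density and collagen concentration. Feed them with your normal medium once they have solidified.
2. Assign replicate wells in advance to a baseline group, a vehicle group and an IL-1β group. Spread the groups across the plate.
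3. At 48 hours, fix the baseline wells to record how much network existed before treatment.
4. Change the medium in the remaining wells, retaining all five factors. Add either vehicle or IL-1β, for which 10 ng/mL is a common starting concentration.
5. Fix those wells 24 hours later, and stain all three groups for CD31 together.
6. Image a fixed pattern of locations in each well, and inspect cross-sections for lumens.
7. Have the students trace tube area on coded images and calculate one mean per well.

Divide the treated mean by the vehicle mean to express the overall effect. Then look at the baseline: an area below that starting value indicates loss of existing tubes, whereas an area between baseline and vehicle could simply reflect slower growth. Rehearse once before the class to check that the dose suits your cells.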